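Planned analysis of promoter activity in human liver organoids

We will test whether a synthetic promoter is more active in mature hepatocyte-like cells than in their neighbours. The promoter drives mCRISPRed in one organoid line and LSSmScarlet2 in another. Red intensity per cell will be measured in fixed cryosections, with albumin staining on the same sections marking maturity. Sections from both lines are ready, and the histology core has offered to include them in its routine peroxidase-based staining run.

We will request a peroxide-free run using a far-red fluorescent secondary for albumin. Routine peroxidase blocking would corrupt the intensity measurement: at just 0.3% for 15 minutes, peroxide can remove all LSSmScarlet2 signal and roughly half of mCRISPRed signal. Diluting it further is not an assured remedy, because evidence is limited and no safe dose is known.

For each line, we will first measure retention in the same cells at identical settings, dividing background-subtracted intensity after staining by that before. Promoter comparisons will proceed once retention and dim-cell detection match a buffer-only section.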